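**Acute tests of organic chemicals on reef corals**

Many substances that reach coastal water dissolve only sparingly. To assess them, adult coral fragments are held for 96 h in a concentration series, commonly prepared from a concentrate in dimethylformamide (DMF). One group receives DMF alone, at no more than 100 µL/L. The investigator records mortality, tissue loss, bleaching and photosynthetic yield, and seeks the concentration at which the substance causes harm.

A control reveals only the responses that someone measures. In *Montipora digitata*, a few tens of microlitres of DMF per litre can drive out the mesenterial filaments used in digestion. The four standard endpoints may show nothing even at roughly fifteen times the conventional limit. Stressed controls can therefore pass inspection.

The preferred design uses no solvent. Excess substance is stirred with seawater in glass for at least 48 h at test temperature and left to settle for an hour or more. The central 80%, withdrawn by glass pipette without particles, is the highest possible treatment, and seawater dilutions supply the rest. Solutions are renewed at 48 h and analysed before and after use. This suits compounds soluble at milligrams per litre, whereas much more hydrophobic ones may require passive dosing.

Where DMF cannot be avoided, it is held equal across treatments at about 6 µL/L or less. Filament ejection and deep polyp retraction are scored under a stereomicroscope, and an excess in solvent controls over seawater controls signals possible confounding. The evidence rests on one clone, and no safe dose is established.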